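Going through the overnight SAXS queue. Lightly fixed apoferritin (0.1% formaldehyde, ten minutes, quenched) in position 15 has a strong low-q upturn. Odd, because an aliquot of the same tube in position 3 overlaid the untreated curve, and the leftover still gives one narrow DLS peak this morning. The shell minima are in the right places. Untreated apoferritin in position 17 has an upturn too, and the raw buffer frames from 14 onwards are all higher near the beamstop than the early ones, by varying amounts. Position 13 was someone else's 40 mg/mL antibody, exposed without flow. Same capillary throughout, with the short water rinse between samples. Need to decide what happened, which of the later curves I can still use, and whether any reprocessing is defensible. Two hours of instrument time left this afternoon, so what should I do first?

The antibody in position 13 almost certainly left a radiation-damaged deposit on the capillary. The buffers rise straight afterwards and untreated apoferritin is affected too, while position 3 and the DLS clear the fixation. My first job is to get a clean capillary.

I'll tell the beamline scientist, take one buffer shot to record the fouling, then run the approved wash, typically 2% Hellmanex for about ten minutes followed by plenty of water. Fresh buffer must overlay the early frames of the same buffer. If it doesn't within 25 minutes, I'll move the beam to an unexposed spot or swap the capillary, since baked protein can resist washing. Either needs new blanks. If the excess survives a swap, staff should check the slits and beamstop.

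Next come untreated apoferritin and the leftover from 15, which should match position 3. That leaves about an hour to repeat the later samples in order of importance, spun first, with flow, bracketing buffers and a detergent wash between them. Any concentrated antibody goes last.

Positions 1 to 12 should be fine. Everything from 14 onwards is suspect at low q, and the antibody's owner should hear that 13 is probably damaged. For anything I can't repeat, I'll compare its neighbouring buffers with the early ones and keep only the q range where their differences are small relative to the sample signal and within its errors. Positions of minima should survive, but I won't trust Rg, I(0), molecular mass or Dmax from affected curves.

Resubtracting with adjacent buffers is defensible where those before and after agree and the sample frames are stable. I can test that on 17, which should then match the clean untreated curve. Where the background drifts, I'll truncate and document the cutoff, or remeasure another day. Scaling a background until the upturn disappears isn't defensible, because it could erase real aggregation.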